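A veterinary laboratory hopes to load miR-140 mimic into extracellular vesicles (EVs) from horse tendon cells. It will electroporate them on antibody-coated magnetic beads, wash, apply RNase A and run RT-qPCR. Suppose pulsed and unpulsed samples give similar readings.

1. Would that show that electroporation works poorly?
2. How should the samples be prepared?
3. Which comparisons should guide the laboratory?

1. Coated beads adsorb mimic that partly survives washing and RNase, shrinking the pulsed-to-unpulsed ratio. This is established for HEK-293 EVs on anti-CD81 polystyrene beads and should be suspected here, so similar readings would not prove poor loading.

2. Block before adding mimic, starting with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature. Retain the RNase digestion.

3. Compare identically cleaned unpulsed samples with and without poly(A). If blocking lowers the signal, as expected with adsorption, adopt it and measure loading against the blocked, unpulsed control.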